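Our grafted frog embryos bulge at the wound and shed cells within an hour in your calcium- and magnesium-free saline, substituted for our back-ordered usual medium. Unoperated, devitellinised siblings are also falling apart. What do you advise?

Stop using that saline. It was the wrong substitute, and I'm sorry for suggesting it. Cadherins need calcium, so the medium is dissociating your embryos, which is why the unoperated siblings are affected too.

Assuming these are Xenopus, make 1× MMR from ordinary stocks: 100 mM NaCl, 2 mM KCl, 2 mM calcium chloride, 1 mM magnesium sulphate and 5 mM HEPES, at pH 7.4. Steinberg's solution or MBS, with calcium and magnesium, will also work if a neighbour has some.

Move the survivors now with a wide-bore pipette into 0.5× to 1× MMR in agarose-coated dishes, and change the medium once. Keep them below the surface, where they won't burst. Mildly affected embryos may recover within a couple of hours, but repeat the experiment for data.

Next time, operate in 0.75× to 1× MMR with 50 µg/ml gentamicin, holding the graft under a coverslip fragment for about 30 minutes. Once healed, transfer to 0.1× MMR at 16 to 18°C, before gastrulation for early grafts, since high salt can cause exogastrulation. Try a few devitellinised siblings for an hour or two first. If they still shed cells, check the pH and calcium stock, then try another clutch.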